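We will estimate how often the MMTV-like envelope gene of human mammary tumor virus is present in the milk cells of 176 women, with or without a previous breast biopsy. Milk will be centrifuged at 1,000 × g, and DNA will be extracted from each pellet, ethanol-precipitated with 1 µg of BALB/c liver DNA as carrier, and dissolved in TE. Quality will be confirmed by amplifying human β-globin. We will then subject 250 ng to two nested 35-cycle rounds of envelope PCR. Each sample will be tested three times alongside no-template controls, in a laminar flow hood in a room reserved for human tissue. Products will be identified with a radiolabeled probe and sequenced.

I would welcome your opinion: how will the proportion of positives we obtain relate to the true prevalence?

At first sight, triplicate testing, a dedicated room and sequence confirmation suggest that the proportion of positives should track true prevalence.

The difficulty is that mouse DNA contains endogenous MMTV proviruses, whose envelope sequences closely match your target, and the BALB/c carrier puts mouse DNA into every sample. One microgram represents roughly 170,000 diploid mouse genomes, each with several envelope copies. Even if only 1% of an extract entered a reaction, it would supply thousands of templates to a nested PCR capable of detecting a handful.

The safeguards would not prevent this. No-template controls that bypass precipitation will stay clean, β-globin only confirms amplifiable human DNA, and the probe will recognise the mouse product. Sequencing will return MMTV-like envelope, although comparison with BALB/c proviruses could reveal its origin.

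Expect nearly 100% positives in both biopsy groups, whatever the true prevalence, even if it is zero. Replace the carrier with linear polyacrylamide or glycogen, carry blanks through the whole extraction, and screen samples for mouse IAP sequences. Any extracts already containing the carrier must be remade from untouched material.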